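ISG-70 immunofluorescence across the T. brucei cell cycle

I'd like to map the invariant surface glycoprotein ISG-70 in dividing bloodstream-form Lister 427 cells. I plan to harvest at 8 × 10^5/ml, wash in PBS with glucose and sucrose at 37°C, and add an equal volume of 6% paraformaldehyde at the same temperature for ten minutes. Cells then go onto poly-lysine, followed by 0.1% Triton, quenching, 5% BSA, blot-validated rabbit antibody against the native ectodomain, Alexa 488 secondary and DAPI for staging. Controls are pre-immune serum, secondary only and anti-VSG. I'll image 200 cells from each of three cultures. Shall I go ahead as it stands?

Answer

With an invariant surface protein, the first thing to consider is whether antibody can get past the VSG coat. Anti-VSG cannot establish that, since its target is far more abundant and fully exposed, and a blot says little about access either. So is there any step here that can be trusted to open the coat? Triton is the obvious candidate, but it comes after formaldehyde has linked the surface proteins together, and extracting lipid need not loosen that mesh. A serum recognising several epitopes is no help if they are all covered. Access may therefore be decided at fixation, and none of your controls would distinguish hidden ISG-70 from absent ISG-70.

General principles do not say which conditions work. The evidence on that is experimental, and it is limited to very few proteins. ISG-70 tends to stain clearly when cells are fixed at 0°C, but can be undetectable when they are fixed at 37°C, and Triton does not bring it back. The suspected cause is warm, mobile VSG becoming cross-linked over it.

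No, I would not go ahead as it stands, since the warm fixation risks erasing the signal you want to map. Get the cells cold before they meet fixative by diluting into five volumes of ice-cold PBS with glucose and sucrose, spinning at 4°C and washing cold. Then fix in a final 3% paraformaldehyde at 0°C for ten minutes. A small pilot of cold against warm fixation, imaged at the same settings, will show whether this holds for your antibody before you commit three cultures.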